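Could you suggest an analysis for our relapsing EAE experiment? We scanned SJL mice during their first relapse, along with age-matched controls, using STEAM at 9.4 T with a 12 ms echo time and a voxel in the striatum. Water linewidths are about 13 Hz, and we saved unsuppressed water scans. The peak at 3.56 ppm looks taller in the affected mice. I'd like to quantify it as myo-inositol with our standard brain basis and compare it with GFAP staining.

The signal at 3.56 ppm arises from coupled myo-inositol protons, with a glycine singlet lying almost on top of them. Its meaning therefore depends on how much of each compound the sampled tissue holds. In mouse lumbar grey matter, glycine seems to predominate, and reading the peak as myo-inositol can mislead. Your voxel is in the striatum, a forebrain region with little glycine, so your conventional assignment is appropriate.

1. Fit the spectra with your standard brain basis, making sure it matches your STEAM timings. Use the usual range up to 4.2 ppm.
2. Apply your normal checks of residuals and Cramér-Rao bounds, and record exclusions for each group. Your linewidths are good.
3. Use the water scans to see whether creatine is steady. If it is, compare myo-inositol/creatine between groups.
4. Plot each animal's value against GFAP staining from the same region.

If the fitted value is higher, report raised striatal myo-inositol, compatible with a glial response. Your sections will provide the independent evidence on whether astrocytes are reactive.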